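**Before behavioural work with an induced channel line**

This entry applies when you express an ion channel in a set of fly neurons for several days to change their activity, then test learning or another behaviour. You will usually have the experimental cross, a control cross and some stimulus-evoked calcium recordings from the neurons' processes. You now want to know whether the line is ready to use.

Those recordings arise from calcium entry, which can occur without spikes. Over days, axonal and dendritic responses can regain their usual size while firing remains almost extinguished. This is established for NaChBac in Kenyon cells, so test other combinations individually.

1. Induce both crosses exactly as for behaviour, because effects can change with time. Shortening induction is no guarantee against suppression.
2. Patch around ten somata per group in vivo, since this reveals firing directly.
3. Starting near −60 mV, step from −40 to +100 pA, one second per step, in 10 pA increments. Extend the range if controls fire unreliably, or you could miss a loss.
4. Plot fast, narrow spikes against current, as this comparison decides the matter. Keep plateaus over 100 ms separate, because they can accompany suppression.
5. Compare input resistance, because leaky recordings also reduce firing.
6. Replace an intended activator that lowers spike counts, since it cannot test hyperexcitability. Validate its replacement too.
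7. If patching is unavailable, image somata, which reflect suppression better. Average ΔF/F over all of them, because dropping non-responders hides silencing.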